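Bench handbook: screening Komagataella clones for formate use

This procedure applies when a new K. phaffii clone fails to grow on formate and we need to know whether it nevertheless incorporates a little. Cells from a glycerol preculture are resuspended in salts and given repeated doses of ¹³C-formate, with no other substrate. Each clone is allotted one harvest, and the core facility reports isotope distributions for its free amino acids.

Free metabolites are continually replaced, so they can lose label they have already gained.

1. Schedule the harvest for about 24 hours. Cells living on formate alone probably starve, letting unlabelled biomass carbon dilute most pools by day three despite further doses.
2. Assay formate at every dose, and harvest early if consumption slows sharply, because waiting then risks losing signal.
3. When setting up the screen, also sample one clone at 72 hours. The recommended time has limited support, and this shows how much label our conditions lose.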